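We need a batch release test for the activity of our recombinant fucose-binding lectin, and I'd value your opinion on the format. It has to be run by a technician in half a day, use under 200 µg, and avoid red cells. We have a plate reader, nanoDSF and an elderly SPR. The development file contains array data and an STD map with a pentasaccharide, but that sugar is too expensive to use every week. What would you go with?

I'd use a competitive plate binding assay, with a fucosylated glycoconjugate as the coating and free L-fucose as the inhibitor. It measures binding directly, takes about four hours and needs only tens of micrograms.

1. Coat high-binding plates overnight at 4 °C with fucose-BSA at 2 to 5 µg/mL. If your array shows that the lectin needs more than fucose alone, choose a matching conjugate, or porcine gastric mucin for an H-type binder.
2. Block for an hour with 1% glycoprotein-free BSA. Avoid milk, whose glycans can compete.
3. Add eight threefold dilutions of the batch and a reference lot, starting around 10 µg/mL, in triplicate for an hour. Use TBS with 0.05% Tween, plus calcium if required.
4. Include uncoated wells and a mid-curve lectin concentration with 50 mM fucose or a nonbinding sugar, to demonstrate specificity.
5. Wash, add an HRP-conjugated antibody against the lectin or its tag for 45 minutes, wash again and develop with TMB. This avoids having to label each batch.
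6. Fit four-parameter curves, check parallelism and report potency relative to the reference. A provisional range of 70 to 130% is reasonable until you have precision and batch data.

Before adopting it, confirm that it detects heat-damaged material and reads a half-strength sample as about 50%. A one-off competition with the pentasaccharide will link it to your development file. Run methyl alpha-L-fucoside alongside it and compare linkage isomers on your array to check that fucose alone suffices, since a neighbouring sugar can be silent in the STD map yet needed for binding. Freeze single-use reference aliquots and reserve a large lot of coating material, since sugar loading varies.

If you have no suitable antibody, or binding won't survive washing, use the nanoDSF melting shift with and without fucose. It is quick and economical, but can miss a partly inactive batch. If your reader measures fluorescence polarisation and affinity is low micromolar or better, a fluorescent fucoside gives you a good wash-free alternative. I'd keep the SPR for investigating failures, so weekly release doesn't depend on an ageing instrument.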